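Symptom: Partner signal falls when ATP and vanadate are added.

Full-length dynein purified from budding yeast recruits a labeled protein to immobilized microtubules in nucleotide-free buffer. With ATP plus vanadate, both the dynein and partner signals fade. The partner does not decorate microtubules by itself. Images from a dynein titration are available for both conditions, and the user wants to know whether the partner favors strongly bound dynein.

Likely cause: ATP plus vanadate puts dynein into its weak-binding state, so less motor remains on the microtubules to recruit anything.

What to rule out: Short stalk fusions can be held in an unintended state by their boundaries. Dyn1 3015–3309 on seryl-tRNA synthetase, for example, has weakly binding helix alignment and can obscure a partner interaction. Such experiments need a stalk-replacing graft or a suitably cross-linked stalk. This sample is full-length dynein, whose own ATPase ring controls the stalk. There is no fusion junction in the stalk to correct, and the nucleotide comparison is appropriate.

Action: Analyze the existing titrations as usual. Subtract background from both channels, then plot partner intensity against microtubule-bound dynein intensity for each condition. Compare the curves where dynein intensities overlap, adding more motor to the vanadate samples if necessary.

Interpretation: A higher curve without nucleotide supports a preference for the strong state. If the curves coincide, loss of dynein from the microtubules is enough to explain the fading partner signal.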